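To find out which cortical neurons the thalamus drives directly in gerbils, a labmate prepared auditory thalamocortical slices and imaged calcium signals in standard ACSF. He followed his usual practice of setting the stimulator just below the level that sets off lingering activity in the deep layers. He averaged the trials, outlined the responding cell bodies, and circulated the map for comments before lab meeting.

This map may miss many targets. The lingering activity suggests UP states, and these network events can ignite before most directly driven cells reach threshold. Support for this comes from sparse mouse data, so he should compare both thresholds in gerbils.

I recommend turning the stimulus up until UP states occur dependably, then washing in phosphate-free, sulfate-free ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂. He should remap there once UP states are gone and the early field potential matches its earlier size. If they persist, he should reduce the current and retest both solutions.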